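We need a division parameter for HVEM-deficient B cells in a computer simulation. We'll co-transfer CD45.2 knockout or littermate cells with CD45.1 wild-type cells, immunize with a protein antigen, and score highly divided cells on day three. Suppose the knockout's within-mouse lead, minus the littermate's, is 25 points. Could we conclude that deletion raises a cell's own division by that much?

Many would query the CD45 mismatch, but your littermate group has the same arrangement.

Look instead at the subtraction, which assumes a common anchor in both groups. If treatment drags the anchor, its movement enters your estimate. Biochemists hit this when they normalise captured protein to the bait left on beads, although binding itself can improve bait retention.

Your anchor is the CD45.1 population, and wild-type cells divide less beside HVEM-deficient competitors. Most of those 25 points could be their loss, so your simulation would speed up cells that had barely changed.

Fortunately, you already plan the right mice. Keep all four population means. Calculate knockout minus littermate, then CD45.1 cells beside knockout minus CD45.1 cells beside littermate, with mice as replicates and experiments as blocks. Your 25 equals the first contrast minus the second. Model them separately, as the knockout's change under competition and its effect on neighbours.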